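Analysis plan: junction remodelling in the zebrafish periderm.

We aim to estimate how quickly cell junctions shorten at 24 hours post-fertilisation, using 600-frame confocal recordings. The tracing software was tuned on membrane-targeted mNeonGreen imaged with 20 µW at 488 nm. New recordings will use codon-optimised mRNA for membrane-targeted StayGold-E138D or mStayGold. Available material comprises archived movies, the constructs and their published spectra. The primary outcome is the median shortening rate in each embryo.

Tracing errors rise when junctions are faint, so excitation will be fixed before any rates are estimated.

Provisional powers will be 40 µW for E138D and 20 µW for mStayGold. In this preparation, E138D yields around half the signal of mNeonGreen and mStayGold yields about the same. mBaoJin, if substituted, would also need an increase. Purified-protein data will not be used to set power, because they ignore folding, maturation and persistence in the embryo. Even after a safety margin, they can understate the requirement by a factor of two. The provisional values derive from a single instrument and will be verified locally.

1. All green constructs will share their targeting tag and codon optimisation. Each will be injected at the one-cell stage alongside mScarlet3 mRNA bearing that tag, at about 40 pg per mRNA.
2. About 20 embryos per construct, including mNeonGreen, will be imaged in three fields under identical settings.
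3. Laser-off background will be removed from both channels. Mean green divided by mean red will be averaged per embryo, and groups will be compared by Kruskal–Wallis and Dunn's tests.
4. Relative brightness, B, will be the candidate's mean ratio over the mNeonGreen mean ratio, or 1 if the two cannot be distinguished. Working power, below saturation, will be 20 µW/B.
5. That power will be accepted once raw signal and image quality match the archive.
6. Bleaching will be assessed in triplicate 600-frame series at several powers, normalised to the first frame and compared at matched starting signal. Scanned area and power after the objective will be logged.

We will not reduce E138D exposure to conserve signal, since it should outlast mNeonGreen even at double power. The evidence on bleaching is thinner than that on brightness, which makes step 6 necessary. If both candidates pass, mStayGold will be used, and junctions will be traced at its verified setting.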